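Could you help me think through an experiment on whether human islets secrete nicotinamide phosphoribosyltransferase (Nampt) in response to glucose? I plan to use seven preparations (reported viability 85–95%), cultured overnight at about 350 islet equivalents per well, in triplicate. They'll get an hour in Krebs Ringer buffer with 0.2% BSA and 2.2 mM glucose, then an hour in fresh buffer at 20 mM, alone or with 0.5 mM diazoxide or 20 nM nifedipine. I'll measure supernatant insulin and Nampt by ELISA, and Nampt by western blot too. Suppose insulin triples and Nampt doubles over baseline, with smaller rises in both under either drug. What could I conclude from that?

The static incubation assay was built around insulin, which is stored in granules, is specific to beta cells and appears in the buffer mainly through exocytosis. Nampt is an abundant intracellular enzyme without a conventional signal peptide, and many cell types make it. Two of the assay's assumptions therefore need examining.

The first is that protein in the buffer was released by living cells. With 5–15% of cells non-viable, leakage could contribute to baseline Nampt. To explain the result, however, leakage would have to double within an hour of raising glucose and also be reduced by two drugs with different targets. An hour at 20 mM is a routine stimulus, whereas glucose toxicity generally takes days. Already damaged cells should leak regardless of the drugs, and injury from changing the buffer is shared by all the high-glucose wells. Cell death is thus an unlikely explanation, and supernatant lactate dehydrogenase would provide a simple confirmation.

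The second is that the protein comes from beta cells. Human preparations contain other endocrine cells and variable amounts of ductal and acinar tissue. Exocrine cells could add background, but they lack the coupling of glucose to ATP-sensitive potassium channels and L-type calcium channels that these drugs interrupt. Constant background would tend to shrink the fold response. Other endocrine cells, or neighbours responding to beta-cell signals, remain possible contributors.

The reasonable conclusion is that glucose stimulates regulated Nampt release from human islets, at least partly through membrane depolarisation and L-type calcium entry. Tripled insulin confirms that the islets are functional, and a band of roughly 52–55 kDa that tracks the ELISA would support the protein's identity. Partial inhibition is unsurprising, particularly with only 20 nM nifedipine. Beta cells are the likeliest source, although these data would not establish that Nampt shares insulin's granules or is enzymatically active once released.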